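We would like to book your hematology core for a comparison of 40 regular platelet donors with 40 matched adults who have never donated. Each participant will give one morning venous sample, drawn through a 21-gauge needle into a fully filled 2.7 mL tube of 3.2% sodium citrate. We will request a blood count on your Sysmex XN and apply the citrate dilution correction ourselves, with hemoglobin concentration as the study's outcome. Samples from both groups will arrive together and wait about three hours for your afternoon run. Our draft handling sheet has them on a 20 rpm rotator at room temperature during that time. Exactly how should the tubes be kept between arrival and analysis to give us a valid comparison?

I start from the outcome, which is hemoglobin concentration. The XN lyses the red cells and measures hemoglobin photometrically, so the question is whether the wait could change the amount in the aspirated volume or interfere with that reading.

My first concern is that three hours of rotation might damage some red cells. But any hemoglobin they release stays in the tube and is measured with the rest. Even if donors' cells were more fragile, that would neither create nor conceal a difference. Likewise, cell swelling could shift the hematocrit and mean cell volume without changing whole-blood hemoglobin.

What about platelets? Citrated blood can develop platelet clumps during standing or agitation, and that might differ between donors and controls. It would matter for a platelet count, but small aggregates do not appreciably affect hemoglobin. A true clot could, although that is unlikely in properly filled, promptly mixed tubes.

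Settling is the more direct way to get a wrong reading, since the probe could sample a layer rich or poor in red cells, and sedimentation rates could differ between groups. Rotation prevents that. Thorough mixing just before aspiration would also work, but I see no advantage in switching.

That leaves dilution, evaporation and drift. Full tubes have the same nine-to-one ratio of blood to citrate, so your correction of 10/9, or about 1.11, applies to both groups regardless of hematocrit. Capped tubes will not lose meaningful water, and hemoglobin is stable at room temperature for much longer than three hours. Both groups also share one run, leaving little opportunity for instrument drift.

I would keep your handling sheet as drafted: tubes capped, at room temperature, on the 20 rpm rotator for the roughly three hours until they are loaded for analysis. I am highly confident that this will give a valid hemoglobin comparison, with no meaningful bias from the wait.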